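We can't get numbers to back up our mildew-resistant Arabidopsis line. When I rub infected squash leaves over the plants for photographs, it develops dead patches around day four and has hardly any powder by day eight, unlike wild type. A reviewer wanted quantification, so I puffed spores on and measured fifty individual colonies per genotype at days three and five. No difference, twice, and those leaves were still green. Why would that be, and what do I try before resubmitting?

My best bet is that the resistance depends on inoculum density. Rubbing delivers dense patches of spores, which can bring on cell death earlier and more strongly than isolated colonies do. Mildew needs living tissue, and your green leaves suggest you scored before the response started. Alternatively, it acts late at any dose, reducing sporulation rather than early growth, so day five was too soon. Less likely, abrasion or squash debris provokes the lesions.

One experiment should separate these. Inoculate both genotypes together through a settling tower at roughly 1 and 100 spores per square millimetre, checking deposition on slides. Include your usual rubbing, rubbing with healthy squash leaves, and untreated plants. Shake the source leaves a day beforehand so that the spores are fresh.

Stain with trypan blue at days five and seven for dead cells and fungus. Colonies merge at high dose, so count conidiophores per square millimetre at both doses, in five random fields per leaf, including necrotic or empty ones. Expect the clearest difference at high dose on day seven, about three days after lesions appear. At days eight to ten, vortex weighed leaves in 0.02% Tween 20 and count spores with a haemocytometer.

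A difference only at high dose supports density dependence, while a late difference at both doses points to timing. Lesions after mock rubbing implicate injury. If only rubbing infected leaves works, quantify that treatment by spore counts or fungal qPCR, with the mock alongside.

For resubmission, repeat the informative condition three times with at least ten plants per genotype, treating plants as replicates within runs. Keep the colony data, since they show that early growth at low density is unaffected.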